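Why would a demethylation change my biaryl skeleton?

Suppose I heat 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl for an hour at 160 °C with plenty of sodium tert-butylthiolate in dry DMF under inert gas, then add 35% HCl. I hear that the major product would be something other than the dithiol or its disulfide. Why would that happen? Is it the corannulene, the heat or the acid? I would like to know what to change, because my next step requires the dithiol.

You heard correctly. One sulfur leaves and the other ends up joining the two rings, giving 2,8-bis(corannulyl)dibenzothiophene in approximately 60% yield. As for why, the mechanism is unresolved, and none of your three suspects has been established as the trigger. Its reach to other biaryls or conditions is also an open question.

You can still make progress, provided that you identify each product properly. Routine NMR makes that deceptively hard, because the dithiol, disulfide and dibenzothiophene all lack SMe and have the same symmetry and aromatic splitting pattern. The last two also both lack SH.

Begin with a small portion and reduce the temperature or the heating time. Regard this as a first attempt, since it may not suppress the closure.

Next comes the essential step, which is to count the sulfurs in a quenched aliquot by high-resolution mass spectrometry. MALDI is suitable. Taking the starting mass as M, look for the dithiol at M − 28.031, the disulfide at M − 30.047 and the dibenzothiophene at M − 62.019.

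Then purify the product and check by NMR that the ion represents the substance in your flask and is not a fragment. In CDCl₃, the dibenzothiophene's bay protons, next to the biaryl bond, appear furthest downfield at δ 8–9 with couplings smaller than 2 Hz. That is corroboration, and by itself it should not be taken to eliminate the two-sulfur compounds. Nor does a signal somewhat upfield eliminate the closed ring, whose sulfoxide and sulfone resonate roughly 0.3–0.4 ppm lower.

If you want a direct comparison, take dibenzothiophene itself through 2,8-bromination, Miyaura borylation and Suzuki coupling to install the corannulyl groups. This gives an authentic sample of the closed product.

Choose your conditions by the measured formula, and scale up only a run whose product keeps both sulfurs.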